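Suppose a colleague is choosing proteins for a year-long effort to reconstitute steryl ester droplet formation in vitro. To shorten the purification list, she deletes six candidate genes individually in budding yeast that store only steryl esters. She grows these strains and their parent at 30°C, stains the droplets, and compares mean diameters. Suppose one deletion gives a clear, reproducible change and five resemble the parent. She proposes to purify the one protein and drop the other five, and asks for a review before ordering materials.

The positive result stands, but the five exclusions are premature. In yeast storing only steryl esters, droplets can be few and small at 30°C, and even seipin loss can produce only a mild defect. She has no seipin control to show how such a loss would look, so she risks leaving a relevant protein out of the reconstitution.

Growth at 37°C gives more droplets and a pronounced seipin defect. A larger share of steryl ester probably contributes, although heat or the accompanying membrane lipid changes may instead increase dependence on seipin. The benefit is known for Sei1 and Ldb16 mutants in BY-derived cells and isn't established for her candidates. She should retest as follows.

1. Make sei1Δ in the same parent. Inoculate overnight precultures of this control, the parent and the candidates at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose.
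2. Shake parallel sets at 30°C and 37°C, at 200 rpm for 24 hours, and check viability.
3. Stain with 1 µg/mL BODIPY 493/503 and image by super-resolution confocal microscopy.
4. Separate droplets by watershed and measure those with circularity 0.8–1.0. Inspect the excluded objects for abnormal clusters.
5. Compare whole size distributions in 0.05 µm bins, since tiny and supersized droplets can cancel in her means.

If the control is clearly abnormal at 30°C, she can score there. If it is clear only at 37°C, the warm cultures should decide all five cases. If neither works, she should check imaging resolution. After that, or if heat harms the cells, she can try a strain lacking all four neutral lipid acyltransferases, grown in raffinose, with plasmid-borne ARE1 induced by 2% galactose and droplets scored at 24 hours. That route requires overexpression and a different carbon source.

She should order materials for the one hit now. Each other candidate should stay on the list until it looks normal beside a clearly abnormal seipin control, and even then be recorded as possibly having a subtler role.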